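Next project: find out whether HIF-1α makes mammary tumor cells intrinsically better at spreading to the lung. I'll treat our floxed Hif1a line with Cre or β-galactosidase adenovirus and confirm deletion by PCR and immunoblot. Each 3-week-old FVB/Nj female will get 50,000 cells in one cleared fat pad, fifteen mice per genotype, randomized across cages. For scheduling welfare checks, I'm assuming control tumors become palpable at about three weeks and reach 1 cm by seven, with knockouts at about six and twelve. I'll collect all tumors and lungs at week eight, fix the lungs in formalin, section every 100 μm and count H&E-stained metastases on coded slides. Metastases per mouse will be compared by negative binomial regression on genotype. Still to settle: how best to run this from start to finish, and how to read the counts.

I start with what the cells meet before injection. Adenovirus provokes stress responses, but both groups receive it. Cre can also damage DNA, and residual β-galactosidase can be immunogenic in FVB mice. These effects should fade over several passages because the vectors do not integrate, and Cre-treated unfloxed cells would check for lasting damage. Incomplete deletion matters more, since undeleted cells could overtake slow knockouts, so I would recheck the harvested tumors, allowing for host stroma. Clearing wounds the fat pad and formalin shrinks the lung, but both act on the groups alike.

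The collection date does not act alike. At week eight, controls will have been palpable for five weeks and will exceed 1 cm, while knockouts will have been palpable for only two and remain four weeks short of that size. If they are roughly half the diameter, they have an eighth of the volume, and their seeded cells have had less time to become visible on sections 100 μm apart. That alone could produce a severalfold deficit with identical metastatic ability per cell. Regression on genotype would credit it all to HIF-1α, and adding tumor size cannot reliably repair groups whose sizes barely overlap.

I would therefore passage the cells after infection, confirm deletion by PCR and hypoxic immunoblot, inject equal viable numbers and measure tumors twice weekly. I would collect each mouse when its tumor reaches 1 cm, around week seven for controls and twelve for knockouts, then weigh the tumor, inflate the lungs consistently and count each lesion once across sections. The regression should consider cumulative tumor burden, since knockouts now have longer to seed. Fewer metastases despite matched size and longer exposure would support a specific defect, while similar counts would suggest mainly delayed growth. An equal-dose tail-vein experiment would test lung colonization separately. Fewer metastases at week eight alone would not establish an intrinsic difference.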